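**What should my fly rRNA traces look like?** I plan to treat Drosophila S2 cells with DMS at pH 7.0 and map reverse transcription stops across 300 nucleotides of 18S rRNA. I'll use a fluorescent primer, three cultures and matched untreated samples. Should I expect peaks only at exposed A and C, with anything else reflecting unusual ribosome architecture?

**Best answer:** You're predicting reactivity from gene sequence for an RNA that gets chemically altered afterwards. Altered bases can keep their sequencing identity while behaving differently towards a probe, so their signals can pass for structural oddities.

Ribosomal RNA is rich in pseudouridine, which may react with DMS more readily than U does. Expect mostly A and C, but perhaps a few U peaks that you could wrongly ascribe to architecture.

In flies this is only a suspicion, since it comes from one human RNA and other labs' findings are mixed. Retain reproducible U peaks in your profile and compare them with annotated pseudouridines. Then check DMS-free RNA by CMCT mapping, with a four-hour reversal at pH 10.4 and 37 °C, beside a no-CMCT control. Doubly positive sites are probably accessible pseudouridines, while those positive only with CMCT are probably shielded ones.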